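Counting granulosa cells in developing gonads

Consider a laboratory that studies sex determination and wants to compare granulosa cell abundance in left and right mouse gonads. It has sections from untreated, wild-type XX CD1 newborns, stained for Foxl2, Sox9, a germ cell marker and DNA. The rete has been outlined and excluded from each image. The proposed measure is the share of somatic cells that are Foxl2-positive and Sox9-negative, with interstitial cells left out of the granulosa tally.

The conventional count suits this material. It becomes unreliable in sex-reversing XY gonads, such as Znrf3 mutants, where feminised, Pax8-low supporting-like cells expand and seem to spread past the rete. These samples are normal XX ovaries, in which that population stays concentrated in the region already excluded, so extra staining or sequencing is unnecessary.

Sample evenly spaced sections, blind to side, and calculate 100 × non-interstitial Foxl2-positive, Sox9-negative cells / somatic cells for each ovary. Compare left and right as paired measurements within each animal.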